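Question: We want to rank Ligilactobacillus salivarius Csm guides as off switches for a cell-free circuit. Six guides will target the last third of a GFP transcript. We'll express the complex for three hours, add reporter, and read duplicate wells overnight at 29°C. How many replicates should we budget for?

Best answer: That depends on having a signal to replicate, and your reaction runs for hours before its test begins. Staging an assay changes the conditions under which activity is measured, and any resulting bias recurs in every repeat.

Pre-expression does strengthen repression by Cascade, but with these type III-A complexes it can wipe repression out, for unknown reasons. All six guides could look reproducibly useless. Their position adds to the risk, since limited evidence suggests that active Csm can fail at late sites.

Add several guides near the start of the transcript, and mix 1 nM effector plasmid with 0.5 nM reporter and any other plasmids from the outset. Read immediately, for 16 hours. Subtract a mix-only blank from each endpoint, and divide by the blank-subtracted nontargeting value. Then budget for three independent experiments, compared by Welch's t-test, all with the plasmids added together.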